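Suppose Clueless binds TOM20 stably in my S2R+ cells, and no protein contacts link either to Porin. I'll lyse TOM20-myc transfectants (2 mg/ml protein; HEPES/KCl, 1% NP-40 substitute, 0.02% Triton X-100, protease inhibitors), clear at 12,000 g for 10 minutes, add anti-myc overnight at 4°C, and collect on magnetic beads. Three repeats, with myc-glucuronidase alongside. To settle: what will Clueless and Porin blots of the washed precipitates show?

The TOM20-myc precipitates should show Clueless, with Porin absent or at background. The myc-glucuronidase precipitates should show neither above background, although both proteins will be in the inputs.

Stable Clueless binding should survive this mild, nonionic lysis. Could Porin ride along on scraps of outer membrane? A 12,000 g spin would leave small fragments behind, but they would first have to survive the detergent. At roughly 10 mg/ml, it is far above its critical micelle concentration, five times the protein by mass, and in still greater excess over lipid. The outer membrane dissolves readily under these conditions, especially overnight, leaving TOM20 and Porin in separate micelles with nothing to link them.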